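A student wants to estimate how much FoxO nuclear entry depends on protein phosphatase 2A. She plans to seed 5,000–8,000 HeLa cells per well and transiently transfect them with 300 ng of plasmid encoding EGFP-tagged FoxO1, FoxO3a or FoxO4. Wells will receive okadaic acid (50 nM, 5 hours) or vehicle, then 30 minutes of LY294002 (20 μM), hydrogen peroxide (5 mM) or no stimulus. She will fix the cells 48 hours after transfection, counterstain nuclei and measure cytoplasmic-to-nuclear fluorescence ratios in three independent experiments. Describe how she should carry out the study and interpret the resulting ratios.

A falling cytoplasmic-to-nuclear ratio indicates nuclear entry, and a smaller fall after okadaic acid indicates dependence on PP2A-type activity. For each isoform, she should run all six conditions in replicate wells, image at fixed, unsaturated settings, and measure background-subtracted ratios in intact cells. She should compare each stimulus with its own pretreatment's unstimulated control, treating the three experiments as her replicates. Falls of 1.0 after vehicle and 0.3 after inhibitor, for example, would represent 70% inhibition of the ratio change.

Could excess tagged FoxO overwhelm its regulation? That would tend to show up as nuclear FoxO at rest or a poor response to LY294002, both of which her vehicle wells reveal. Inhibitor and vehicle wells also share the same transfection, and she can apply one moderate brightness range to both.

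With responsive vehicle controls, overexpression is therefore unlikely to change the conclusion. A strong block means that entry depends substantially on an okadaic acid-sensitive phosphatase, consistent with PP2A, while a preserved shift suggests little dependence at this dose.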